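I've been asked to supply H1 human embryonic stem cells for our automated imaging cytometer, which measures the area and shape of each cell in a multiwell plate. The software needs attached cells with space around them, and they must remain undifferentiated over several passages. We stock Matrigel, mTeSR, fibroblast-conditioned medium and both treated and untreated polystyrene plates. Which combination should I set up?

My habit would be Matrigel, but colonies persist there even with 10 µM Y-27632, and I need separate outlines. I'll seed about 10,000 dissociated cells/cm² on untreated polystyrene in fibroblast-conditioned medium, keeping that dose of the ROCK inhibitor present throughout. H1 cells then attach and self-renew mostly apart, probably helped by loosened junctions. I can't just swap in mTeSR, since bench experience is that cells in it need a coating. Small clusters form as the wells fill, so I'll passage with trypsin-EDTA every 3–4 days.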